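When are two bottles of the same substance interchangeable? Cereal chemists have reason to wonder. They measure resistant starch by seeing how much survives digestion, and two enzyme lots with the same labelled activity can give answers twofold apart for one wholemeal. Something in the flour possibly obstructs one lot more than the other.

Immunologists meet the problem with alpha-1-antitrypsin. Fluid from blood cells treated with some preparations of this protein damps an inflammatory signal, while equal amounts of others achieve little. A reactive sulfur group, freed during certain purifications, is the probable reason.

The chemistry differs, but in each case manufacture changes something that the label leaves out.

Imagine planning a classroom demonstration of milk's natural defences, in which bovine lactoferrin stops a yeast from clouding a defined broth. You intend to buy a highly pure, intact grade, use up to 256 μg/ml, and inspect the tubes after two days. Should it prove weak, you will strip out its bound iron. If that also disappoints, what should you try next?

Every attempt in this plan draws on one bottle. Purity and empty iron sites, like enzyme units or protein concentration, describe it only partly, and you could abandon a workable demonstration because of the grade you bought.

The parallels cannot tell you which grade is better. As it happens, intact lactoferrin can stay about 16-fold weaker than fragment-rich dairy powder even when stripped to a lower iron content. The evidence is limited, but the fragments probably do much of the work. The powder's activity can survive dialysis and vanish with added iron, yet neither observation rules them out.

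So obtain a low-iron dairy powder, and compare both products on a protein gel, loading 2 and 100 μg to expose minor fragments. Then test each untreated, iron-depleted and iron-loaded in one run, up to 1,024 μg/ml, and give the class whichever preparation reliably keeps the broth clear.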